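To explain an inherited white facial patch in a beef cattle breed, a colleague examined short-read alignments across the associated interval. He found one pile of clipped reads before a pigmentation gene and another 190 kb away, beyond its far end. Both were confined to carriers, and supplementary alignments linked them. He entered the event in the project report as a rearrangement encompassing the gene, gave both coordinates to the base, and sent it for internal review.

Neither coordinate is established yet. Carriers might have a segment at one site that the cattle reference lacks, with a repeat that draws some of its reads to the other. That would give equally exact piles with the same inheritance. The entry should describe associated clipping until each site is verified.

He should gather every cluster and linked position in the interval and check the aligned and clipped sequences for repeats or novel DNA. Above all, he should sequence across each site in homozygous carriers and noncarriers, using long-range PCR from clean flanks and long reads, and allowing for much larger products than predicted. A carrier product identical to the reference probably clears that site.

He should then correct any recovered allele with short reads, splice it into the reference, and remap the herd. If one local segment is responsible, both piles will vanish and noncarriers will show a deletion. Remaining piles call for checking the assembly or seeking another variant.

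Afterwards he can test whether the genotype absorbs the association, and consult other bovids to determine which allele is ancestral.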